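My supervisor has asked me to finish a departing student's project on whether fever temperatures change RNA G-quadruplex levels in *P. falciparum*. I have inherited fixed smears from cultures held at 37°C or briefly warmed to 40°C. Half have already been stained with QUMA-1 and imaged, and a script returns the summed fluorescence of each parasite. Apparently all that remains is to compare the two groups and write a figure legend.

The legend would assume that the script is summing RNA signal. That would be reasonable for human cells, but in fixed falciparum a large share of QUMA-1 staining seems to sit in the nucleus and yield to DNase. RNase takes away only some. The sums will therefore inflate the RNA contribution. If warming delayed development, DNA content alone could even separate my groups. The evidence is too sparse to supply a correction, so I need the remaining smears.

For each temperature, I'll permeabilise them and set up buffer, DNase (about 0.12 U/µl), RNase A plus T1, and combined digestions for one hour at 37°C. I'll keep an unstained blank and give the others 1 µM QUMA-1 with DAPI, which should fade after DNase.

I'll match stages and score nuclei apart from cytoplasm where possible. Then (buffer − digested)/(buffer − blank) gives me each enzyme's approximate share. A temperature difference is a candidate RNA quadruplex effect only if it persists after DNase and vanishes after RNase. The existing images cannot settle that.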